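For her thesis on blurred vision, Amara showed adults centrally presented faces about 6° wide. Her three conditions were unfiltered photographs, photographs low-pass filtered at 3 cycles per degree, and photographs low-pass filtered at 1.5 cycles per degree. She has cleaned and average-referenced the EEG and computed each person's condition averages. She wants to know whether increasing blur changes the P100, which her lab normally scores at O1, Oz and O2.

Fine detail evokes an early occipital negativity, which probably explains why small, central high-pass faces can turn O1, Oz and O2 negative at P100 time.

**What would that call for?** Score every condition at PO7/PO8, checking polarity separately because collapsed averages can hide reversals. Labs' results vary, so assume no amplitude or latency order.

**Does it apply to Amara?** No. She has no high-pass condition, and her filters only remove fine detail.

**How should she proceed?** She should use O1, Oz and O2 as usual, viewing each waveform to confirm that her window contains its positive peak.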